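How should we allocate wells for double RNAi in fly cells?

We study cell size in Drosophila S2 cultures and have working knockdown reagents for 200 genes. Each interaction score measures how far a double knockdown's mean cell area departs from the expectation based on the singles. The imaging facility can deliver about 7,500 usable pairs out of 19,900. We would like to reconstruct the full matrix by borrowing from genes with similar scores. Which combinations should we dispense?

Pick 39 genes at random and combine each with all 199 others. Counting each pair once, that takes 39 × 161 + 39 × 38/2 = 7,020 combinations. Use the last 480 on random pairs among the other 161 genes as a test set.

Sprinkling wells across the matrix feels safer, and I would do so at 60% coverage or higher. At your 38%, however, two genes would have only about 28 partners in common, because overlap equals gene count times coverage squared. The panel supplies 39, which probably helps identify truly similar genes.

To reconstruct a score, first rank neighbors by root-mean-square difference over common partners. Gather each gene's scores with the other's five closest measured neighbors, add 25 scores between the neighbor groups, and feed all 35 into a linear regression trained on measured pairs.

The evidence for panels is uneven and may not transfer to cell size. Keep the test scores out of all rankings and features, then see how well predictions correlate with them. If a dense fly imaging map exists, repeatedly mask it both ways before dispensing anything.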